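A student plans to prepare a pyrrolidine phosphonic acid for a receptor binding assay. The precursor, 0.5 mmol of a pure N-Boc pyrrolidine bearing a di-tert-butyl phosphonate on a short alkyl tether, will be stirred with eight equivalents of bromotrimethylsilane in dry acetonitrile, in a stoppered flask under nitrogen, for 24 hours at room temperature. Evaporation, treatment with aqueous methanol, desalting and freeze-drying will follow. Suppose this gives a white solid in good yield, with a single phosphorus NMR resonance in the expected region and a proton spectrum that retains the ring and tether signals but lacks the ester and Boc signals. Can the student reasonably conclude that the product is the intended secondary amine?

The phosphorus resonance tells me there is one phosphorus environment, and the proton spectrum tells me the skeleton survived and the tert-butyl groups left. Neither directly shows an N–H, which would exchange away in D2O. So I need to consider whether the nitrogen could carry something else and still give these spectra.

Alkylation is my first concern, because the alkyl bromide released by ester cleavage stays in the stoppered flask for a day while the Boc group comes off. With methyl or ethyl esters that would deserve attention. Here, though, the by-product is tert-butyl bromide, which cannot react by SN2 and tends to eliminate, giving HBr that protonates the amine. An N-tert-butyl group would also leave a nine-proton singlet in the very region that has cleared.

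Could the solvent get involved? Acetonitrile can trap a tert-butyl cation, and the resulting nitrilium ion could give tert-butylacetamide or, with the amine, an amidine. Both would show tert-butyl and methyl singlets, and even an amidine that had lost its tert-butyl group would keep a conspicuous methyl. I see no room for those in the spectrum described.

That leaves groups with no lasting proton signal. A silyl carbamate or N-silyl amine would not survive aqueous methanol, and the carbamic acid would lose carbon dioxide spontaneously. A P–N bond is implausible, since silyl phosphonates are not activated toward amines and the acidic workup would hydrolyse it anyway. Protonation is the one realistic possibility, but the hydrobromide and the zwitterion are the same secondary amine and become identical in assay buffer, and the desalting step already addresses residual bromide.

I find no credible alternative that would both survive this workup and match these spectra, so the risk of misassignment is small. The student can conclude that this is the intended amine and proceed as usual.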